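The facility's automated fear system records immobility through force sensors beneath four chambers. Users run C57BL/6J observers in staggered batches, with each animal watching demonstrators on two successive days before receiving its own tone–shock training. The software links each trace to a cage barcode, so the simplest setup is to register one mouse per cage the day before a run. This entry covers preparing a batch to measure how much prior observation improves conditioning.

1. Register mice by ear mark, and keep them in established groups of about four for two to four weeks. One mouse per cage simplifies tracking, but isolation from just 24 hours before observation weakens later fear acquisition, whichever instrument records it.
2. Transfer each whole group to a clean cage a day ahead, and book its members in the same batch, so that staggering leaves nobody alone.
3. Prime each observer with one 0.5 mA, two-second shock during five minutes in the chamber, because the boost is established under those conditions.
4. Present two demonstrators receiving ten pairings each day. Keep waiting mice outside, since they can learn from calls.
5. Reunite cagemates overnight, because separation between sessions may also contribute to the loss.
6. After the second observation, allow about 15 minutes alone, then run five tones and five pairings. Compare percent immobility on trials 7–10 with matched controls whose demonstrators heard only tones, since those trials reflect direct learning.
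7. Pilot adults and other strains first, because this housing rule rests on limited evidence from young mice.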